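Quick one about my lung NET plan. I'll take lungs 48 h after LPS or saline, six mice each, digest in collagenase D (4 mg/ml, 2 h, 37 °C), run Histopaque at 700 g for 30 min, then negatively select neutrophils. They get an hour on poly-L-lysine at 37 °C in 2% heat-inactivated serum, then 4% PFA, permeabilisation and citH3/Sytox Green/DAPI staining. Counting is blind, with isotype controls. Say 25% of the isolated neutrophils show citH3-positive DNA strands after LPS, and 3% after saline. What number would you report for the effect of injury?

Two hours in collagenase, followed by a gradient, selection and plating, could activate neutrophils, so I'd look first at your saline value. Those cells go through all the same handling and reach only 3%, so processing alone can't account for 25%. LPS-exposed cells may respond more strongly during the preparation, but that priming would still be a consequence of the injury.

I'd report an increase of 22 percentage points, from 3% to 25% (roughly eightfold), in isolated lung neutrophils showing citH3-positive DNA strands after an hour ex vivo. Calculate a percentage for each mouse and give the 95% confidence interval for the difference, with six animals per group.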